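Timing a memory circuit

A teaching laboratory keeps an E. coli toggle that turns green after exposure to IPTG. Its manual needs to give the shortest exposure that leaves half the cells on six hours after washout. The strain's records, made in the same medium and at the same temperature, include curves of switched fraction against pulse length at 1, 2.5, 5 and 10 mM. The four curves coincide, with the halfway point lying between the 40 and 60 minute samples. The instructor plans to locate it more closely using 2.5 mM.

The natural first move is to hold the concentration steady and sample more exposure times, and here that is correct.

A series at one dose misleads when the dose is enough for continuous induction but too low for fast switching. More inducer can then shorten the required pulse severalfold. In this strain, however, the pulse curves already coincide across a tenfold range. Switching speed has reached its plateau, and 2.5 mM lies on it, so another concentration series would add nothing.

Expose replicate cultures to 2.5 mM for 40, 45, 50, 55 and 60 minutes. Wash each twice and grow it without IPTG for six hours, diluting as needed to keep the cells dividing. Treat a construct lacking the feedback repressor identically and confirm that it ends up off. Set the fluorescence threshold from uninduced cells, then count the fraction of individual cells above it.

Enter the shortest exposure that reliably switches half the cells in the manual, along with the concentration, the measured fraction and the six-hour interval.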